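A hairpin adapter in ligation buffer is readily cut open by the enzyme mix USER II. Add that mix to a finished ligation, though, and most of the product stays shut, probably because some unidentified leftover inhibits it. A step that works on clean material can fail on whatever the previous step hands it.

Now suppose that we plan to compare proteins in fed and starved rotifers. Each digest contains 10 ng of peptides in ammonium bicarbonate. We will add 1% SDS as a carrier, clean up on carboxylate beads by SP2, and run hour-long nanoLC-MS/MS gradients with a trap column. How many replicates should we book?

Here too, something added upstream may reach a sensitive step. SDS is our leftover, and separation and ionisation are what it could disturb. Scarce proteins would then vanish from both groups, however many replicates we ran. The ligation is rescued by purification, but we are already purifying, so we should change what goes in.

With plant digests, SDS tolerance falls with peptide input: 5% is manageable at 250 ng, yet at 10 ng, 1% costs about three quarters of identifications. Mixed-length polyethylene glycol (PEG) can instead more than offset clean-up losses. For rotifers that is a suspicion, so book a pilot first. Add 0, 0.01 or 0.1% PEG before the beads, in triplicate, and compare with unprocessed clean digest. Take the lowest concentration giving the full benefit, and use it to estimate the biological variation that sets your replicate number.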